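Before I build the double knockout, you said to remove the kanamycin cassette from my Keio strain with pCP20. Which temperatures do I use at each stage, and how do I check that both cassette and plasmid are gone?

Use 30 °C to establish pCP20, 42 to 43 °C to induce FLP and lose the plasmid, and 37 °C once it is gone.

Transform the Keio strain, recover in SOC for an hour at 30 °C, and plate on LB with 100 µg/ml ampicillin or carbenicillin at 30 °C. Colonies may take 24 hours or a little longer. Leave kanamycin out from here on, since it selects against the cells you want.

Pick three or four transformants into plain LB and grow at 42 to 43 °C for at least four to six hours, or overnight. Streak for single colonies on plain LB at 37 °C. If your mutant is heat sensitive, a few passages at 37 °C usually work, though you may need to screen more colonies.

Patch about 20 colonies onto kanamycin (25 to 50 µg/ml), ampicillin and finally plain LB, so that growth on the last plate proves you transferred cells. Incubate the ampicillin plate at 30 °C, because a retained plasmid could be missed at higher temperatures, and the others at 37 °C. Include the original Keio strain and a pCP20 transformant as positive controls. You want colonies that grow only on plain LB. If ampicillin resistance persists, repeat the hot passage. If only kanamycin resistance persists, go back to another transformant.

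Confirm by colony PCR with primers flanking the gene, alongside the wild type and the original mutant. The product should shrink by about 1.2 kb relative to the cassette version, leaving a scar of roughly 100 bp plus your flanks. Restreak a confirmed clone and freeze it.

When you bring in the second deletion, check both loci by PCR. With lambda Red, the new cassette can recombine into the first scar, and with P1, a closely linked donor region can restore the first gene.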